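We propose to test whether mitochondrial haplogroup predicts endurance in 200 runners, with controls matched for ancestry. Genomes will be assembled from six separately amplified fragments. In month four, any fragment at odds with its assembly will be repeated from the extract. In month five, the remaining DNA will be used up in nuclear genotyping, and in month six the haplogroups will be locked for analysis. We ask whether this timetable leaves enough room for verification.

Reviewers commonly object that ancestry confounds such associations, but your matched controls address that.

My concern is that the source material will be spent after only one side of each inconsistency has been examined. When a result is built from parts that can be misrouted separately, the part that looks wrong is identified merely by being outnumbered. Retesting it can establish its own origin, while an error shared by all the other parts passes untouched.

Here the majority fragments largely determine the haplogroup, which is your predictor. Usually they will be right. Where they came from another participant, however, the odd fragment will repeat faithfully, and one person's endurance will be analysed under another's haplogroup. By month six you will have no extract with which to find out.

Please expand month four, since a discordant fragment may be the only one from the right participant and its reproduction doesn't validate the assembly. For each conflict, go back to the original extract and sequence the entire odd fragment with its overlaps, together with diagnostic sites in at least one newly amplified majority fragment. Stored amplicons won't serve, as they carry any swap with them. Reserve time and DNA to redo all six fragments whenever the majority changes, and to check the likely donor for a reciprocal exchange. Release extracts for nuclear genotyping only after these conflicts are resolved.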